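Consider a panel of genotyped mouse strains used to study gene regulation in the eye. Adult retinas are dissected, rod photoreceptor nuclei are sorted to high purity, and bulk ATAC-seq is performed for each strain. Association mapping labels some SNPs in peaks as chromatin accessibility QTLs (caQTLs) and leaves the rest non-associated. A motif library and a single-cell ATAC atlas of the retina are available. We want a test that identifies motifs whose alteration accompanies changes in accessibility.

Most people would first compare all caQTLs with control SNPs from all peaks. We can see whether that is right by following how the counts arise.

1. A variant can change accessibility by altering a site for a factor that is active there. Variants also alter motif matches by chance. Let b be the chance rate for a given motif.

2. Suppose a fraction f of caQTLs act by detectably altering that motif, while the others resemble controls. The expected altered fraction among caQTLs is f + (1 − f)b, which exceeds the control rate by f(1 − b).

3. In a mixed tissue, a factor may act only in one cell type's regions. If those hold a share w of all caQTLs, the pooled f is w times its value within those regions. A small w hides the factor. That is when we would use an atlas to restrict both caQTLs and controls to each cell type's regions.

4. Here the libraries contain sorted rod nuclei. The peaks are rod peaks, so w is essentially 1 and restriction has nothing to restore. The pooled test is appropriate, and the atlas is unnecessary.

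5. Score both alleles of every SNP. For caQTLs, define delta = score(more accessible allele) − score(less accessible allele). Controls need only the absolute difference. Call a motif altered when that absolute value exceeds 2, and try neighboring cutoffs because scales differ.

6. Test the excess from step 2 with Fisher's exact test, crossing caQTL versus control with altered versus unaltered. Correct across motifs and group redundant ones.

7. Sum delta over caQTLs for each motif. Positive sums associate it with opening, and negative sums associate it with closing.

The argument establishes association only. Showing which protein binds, and whether it causes the change, requires binding or perturbation experiments in rods.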